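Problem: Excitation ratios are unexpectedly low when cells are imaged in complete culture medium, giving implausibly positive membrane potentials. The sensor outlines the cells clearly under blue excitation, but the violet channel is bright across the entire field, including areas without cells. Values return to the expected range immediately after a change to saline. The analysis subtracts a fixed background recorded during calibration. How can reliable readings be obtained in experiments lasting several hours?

The likeliest cause is fluorescence from the medium, which your fixed background does not account for. Riboflavin and serum components fluoresce under violet excitation, inflating the denominator of the blue/violet ratio so that cells appear depolarized. The bright cell-free areas and immediate recovery in saline both fit. To confirm it, image cell-free dishes of medium and saline at identical settings and depth.

For long experiments, use a low-fluorescence imaging medium such as FluoroBrite DMEM, or a formulation without riboflavin and phenol red. Removing phenol red alone is usually insufficient. Add glutamine and the least serum your cells tolerate, often 1 to 2%, and check the background after supplementation. Maintain 37 °C, humidity and 5% CO2, or use a medium formulated for air with 10 to 25 mM HEPES.

Replace the fixed subtraction with a background measured in each channel at every time point. Subtract the camera offset, correct for uneven illumination, then subtract the median of a nearby cell-free region before dividing the mean membrane intensities. Exclude cells whose violet signal barely exceeds background, since subtraction cannot remove the added noise. This may also rescue existing recordings, provided they are unsaturated.

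If complete medium is essential, confocal imaging will reject much of its fluorescence. Alternatively, many lines tolerate a few hours in buffered saline containing glucose, calcium and magnesium, although serum withdrawal can itself alter membrane potential.

Finally, calibrate in the medium and at the temperature you will use, ideally by patch clamp. Run an untreated dish for the full duration to reveal drift, and finish with high potassium to check that the sensor still responds. Image only every few minutes and keep the medium dark, because illuminated riboflavin generates toxic products.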